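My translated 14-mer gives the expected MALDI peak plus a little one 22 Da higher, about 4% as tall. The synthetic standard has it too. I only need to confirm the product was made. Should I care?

No, that's almost certainly the sodium adduct, and your product is confirmed. The peptide has picked up a sodium ion in place of a proton, which puts it 22 Da above the usual protonated peak. Traces of sodium from glassware, buffers and matrix make this routine in MALDI, and 4% is a small amount.

Seeing it in the synthetic standard is good evidence that it comes from the measurement and has nothing to do with translation. Both peaks are the same peptide, so it doesn't represent a 4% impurity. You may sometimes see the potassium adduct too, 38 Da above the main peak.

There's no need to rerun anything. Label the small peak as the sodium adduct, record the calculated and observed masses, and save the standard's spectrum alongside yours. If you later want a cleaner figure, desalt on a C18 tip with a few extra 0.1% TFA washes and spot with fresh matrix.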